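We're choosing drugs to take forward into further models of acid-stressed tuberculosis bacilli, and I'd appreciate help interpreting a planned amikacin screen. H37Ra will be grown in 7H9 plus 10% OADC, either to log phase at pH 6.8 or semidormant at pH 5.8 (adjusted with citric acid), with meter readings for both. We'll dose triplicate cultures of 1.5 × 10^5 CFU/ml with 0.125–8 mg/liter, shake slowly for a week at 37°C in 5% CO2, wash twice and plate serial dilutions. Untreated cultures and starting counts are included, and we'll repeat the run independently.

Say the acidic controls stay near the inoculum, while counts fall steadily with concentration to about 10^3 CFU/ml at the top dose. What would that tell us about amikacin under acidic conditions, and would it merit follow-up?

Let's follow the bacilli from inoculum to colony. We start with 1.5 × 10^5 CFU/ml, and they spend a week in acidified broth. Could they escape the stress through pH drift? A large rise should let the controls grow, so flat counts argue against it. A final meter reading will confirm that.

Meanwhile, amikacin has to enter the cells. Citrate binds magnesium and calcium, which antagonise aminoglycoside uptake, so our medium could flatter the drug. That might shift the effective concentration, but acidity itself hinders uptake, and the controls tolerate the same broth and citrate. For the result to mislead us, the medium would have to create nearly all of a hundredfold, concentration-dependent kill. A modest potency shift is much likelier.

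Then we wash and plate. Cells can be lost with the supernatant, but controls take the same route, and we would need about 99% extra loss at the top dose. Drug could travel the other way, onto the agar, but two washes, each removing roughly 95% or more, leave about 0.02 mg/liter at most before dilution. That is too little to explain the missing colonies.

We would read this as real killing of acid-stressed H37Ra showing no net growth, about 2.2 logs, or just over 99%, at 8 mg/liter in a week. It doesn't show sterilisation or potency equal to that at pH 6.8. Amikacin merits follow-up, ideally with a time-kill study in virulent bacilli at clinically achievable exposures, including an HCl-adjusted, MES-buffered medium.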